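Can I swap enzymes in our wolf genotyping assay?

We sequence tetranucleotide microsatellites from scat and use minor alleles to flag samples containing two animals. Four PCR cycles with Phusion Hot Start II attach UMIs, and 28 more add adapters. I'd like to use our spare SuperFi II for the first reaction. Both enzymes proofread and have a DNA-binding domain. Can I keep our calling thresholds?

Best answer: Measure stutter with both barcoding enzymes first, using the same known single-wolf DNAs and one adapter enzyme. At each locus, divide reads one repeat short by all assigned reads. Repeat after consensus, requiring three reads per family, and reset your thresholds accordingly.

Those shared features don't predict slippage. Provisionally expect SuperFi II to double stutter, which could mimic a second wolf. The barcoding enzyme can matter more than the adapter enzyme even in raw reads, and consensus preserves the relative gap because early errors can take over families. Evidence across panels is thin, so trust your own measurements.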